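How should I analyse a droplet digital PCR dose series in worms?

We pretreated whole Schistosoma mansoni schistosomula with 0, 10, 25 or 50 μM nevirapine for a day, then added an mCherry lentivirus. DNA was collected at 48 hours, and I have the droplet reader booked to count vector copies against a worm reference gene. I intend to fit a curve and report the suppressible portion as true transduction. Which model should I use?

Your drug has to act inside whole larvae, and there you should expect roughly the same signal at every one of those doses, even if the vector integrates. Your fit could therefore report no transduction in a successful experiment. Counting droplets does not change that.

Exclusion or export of the drug might be responsible, but neither has been tested. Nevirapine needs no activation, and AZT or an integrase inhibitor is no dependable substitute. I would rebuild the experiment around steps 1 and 3 below.

1. Split DNase-treated vector into matched doses and heat one at 65°C for two hours. Expose fresh larvae and count early and late vector cDNA at 24–48 hours. The heated group should approach background.

2. Preamplify from the vector to abundant worm retrotransposons using two independent anchor sets. Quantify vector copies, diluting enough to avoid saturating the droplets. Relative provirus is preamplified copies divided by copies in equally diluted, unamplified DNA. It should be clearly greater with active vector.

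3. Sequence vector–genome junctions, because heating cannot rule out unintegrated DNA brought in by intact particles. Keep reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Deduplicate them and merge sites within 250 bases.

4. List separately the junctions where the terminal CA of the long terminal repeat directly adjoins worm DNA. Expect only a small minority to carry this integrase signature. The others may include recombination or library artifacts, so your droplet total is not a count of intact proviruses.

5. Try the same drug and vector stocks on mammalian cells. Inhibition there validates the reagents without showing that they act in worms.

If heating removes the signal and authentic junctions appear, a flat curve is compatible with transduction. If either check fails, suspect plasmid or unintegrated DNA. Measure mCherry expression separately.

Keep your dose series as exploratory data, since evidence for this insensitivity is limited and modest inhibition remains possible.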